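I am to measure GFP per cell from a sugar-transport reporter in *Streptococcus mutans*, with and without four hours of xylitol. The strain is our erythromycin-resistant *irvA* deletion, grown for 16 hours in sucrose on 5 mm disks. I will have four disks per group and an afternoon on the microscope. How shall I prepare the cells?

I'll be comparing objects across treatments as though each were one individual. If a treatment keeps individuals together, each object carries extra signal, and I could mistake that for induction.

Xylitol can make wild-type biofilms resist sonication, apparently by inducing a lectin that tethers cells to glucan. With wild type, I would therefore set the routine on the toughest treated sample. But that response to xylitol needs *irvA*, which this strain lacks, and such mutants disperse normally after exposure.

Our ordinary routine will do. I'll put each disk in 750 µl of buffered saline, give both groups four ten-second cycles in the ice-cold cup horn, and image them.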